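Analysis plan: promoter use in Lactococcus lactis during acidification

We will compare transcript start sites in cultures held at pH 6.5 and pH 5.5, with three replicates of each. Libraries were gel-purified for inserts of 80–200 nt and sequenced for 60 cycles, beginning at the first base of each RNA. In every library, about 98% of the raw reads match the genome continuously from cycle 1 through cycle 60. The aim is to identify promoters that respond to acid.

We will use ordinary end-to-end alignments and count each read's first base by position and strand.

A gel cut alone would not justify this choice. Short inserts can survive size selection, and their reads then enter the 3′ adapter and fail to align. Such libraries need trimming or prefix matching, followed by counting by insert length. Here, however, nearly all raw reads are genomic through the last cycle, so no substantial short fraction is being lost. No recovery step is planned, and normalized counts will go directly into the pH comparison.
</describe>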